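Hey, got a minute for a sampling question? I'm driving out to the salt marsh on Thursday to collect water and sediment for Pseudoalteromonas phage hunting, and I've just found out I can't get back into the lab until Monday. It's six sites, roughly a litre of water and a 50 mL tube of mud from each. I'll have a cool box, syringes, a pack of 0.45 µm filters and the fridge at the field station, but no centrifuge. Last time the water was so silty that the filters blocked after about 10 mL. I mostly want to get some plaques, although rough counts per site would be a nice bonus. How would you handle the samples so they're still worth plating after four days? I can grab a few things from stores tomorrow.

Keep everything cold and dark, let the silt settle, and filter just a small portion at the field station. Four days at 4 °C is usually fine for getting plaques, and you don't need to filter the whole litre.

Stand the bottles in the fridge for a few hours, or overnight if you're staying, then draw from the top without disturbing the bottom. Pass 20 to 50 mL per site through a glass fibre prefilter and your 0.45 µm filter into a sterile tube. Even 10 mL is plenty for counts, and removing most bacteria and particles helps preserve the numbers. Keep the remaining water unfiltered for enrichment. If the filters still block, just refrigerate the settled water and spin it on Monday.

Leave the mud as it is, in full, tightly capped tubes. Don't freeze anything, and keep the samples from touching the ice packs. From stores, I'd grab glass fibre syringe prefilters (about 1 to 2 µm), spare 0.45 µm filters, preferably PES, sterile tubes and a few transfer pipettes. Note the salinity and tide at each site if you can.

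On Monday, shake about 10 g of mud in 20 to 30 mL of sterile seawater or marine broth for an hour, then spin and filter. Plate these extracts and the water filtrates on marine soft agar overlays, using 0.1 and up to 1 mL per plate. Set up enrichments the same day, since direct plating often gives nothing: mix 50 to 100 mL of water or a few mL of extract with marine broth nutrients and fresh host, shake for one or two days at 20 to 25 °C, then filter and spot. Several host strains will improve your odds.

Only the direct plates give counts, and storage losses make those minimum estimates, so treat all six sites alike. Ask someone to start your hosts on Sunday, or streak them tomorrow, so you can plate on Monday.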